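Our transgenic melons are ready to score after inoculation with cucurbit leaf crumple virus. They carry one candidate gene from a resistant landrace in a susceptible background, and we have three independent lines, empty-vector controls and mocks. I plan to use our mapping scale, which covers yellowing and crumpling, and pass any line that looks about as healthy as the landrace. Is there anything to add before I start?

That verdict could label a working gene a failure. One gene may cut virus tenfold and ease one symptom while another persists and holds your rating high.

Score yellowing and crumpling separately, blind, on several dates. Compare each with the empty-vector controls, without demanding landrace health, and measure viral DNA in young leaves by qPCR. Reproducibly lower load plus one milder symptom in independent lines shows resistance, although protection may be incomplete. Evidence for this split is limited, so check which symptom tracks load in your melons.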